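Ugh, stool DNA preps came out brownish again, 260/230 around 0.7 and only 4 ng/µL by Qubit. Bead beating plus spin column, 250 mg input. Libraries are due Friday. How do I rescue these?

These are probably rescuable with one cleanup, and 4 ng/µL is enough for most Illumina library preps. The 260/230 is unreliable at that concentration, but the brown color suggests inhibitor carryover, most likely from overloading at 250 mg.

1. Today, test a few preps by 16S qPCR, neat and at 1:10. The dilution should come up about 3.3 cycles later, and a much smaller gap means inhibition. For amplicon libraries, a dilution that amplifies well may be all you need.
2. For shotgun libraries or persistent inhibition, pass half of each eluate through an inhibitor removal column such as Zymo OneStep, keeping the rest as insurance. Try two samples first to check recovery.
3. If you don't have those, use SPRI beads at 1×, wash twice with fresh 80% ethanol, and elute in 15 to 20 µL of 10 mM Tris. Beads remove salts well and concentrate the DNA, though some pigment can follow it.
4. Repeat the Qubit and qPCR, since pigment can distort fluorescence readings too. Go ahead if they amplify properly, whatever the 260/230 says. Illumina DNA Prep accepts as little as 1 ng with extra PCR cycles, but you'll need to normalize low-input libraries yourself.
5. Re-extract any that stay brown or inhibited from 50 to 100 mg of stool, ideally with a kit that has an inhibitor removal step, such as PowerFecal Pro. Avoid the pellet when transferring supernatant, add an extra wash and a dry spin, and elute in 50 µL after a five-minute wait. Less input often gives more usable DNA.

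With Friday looming, I'd start re-extracting the darkest few alongside the cleanup, and make two test libraries by Wednesday if you can. Give every sample the same cleanup where possible and carry the extraction blank through it, so the rescue doesn't become a batch effect. If you're submitting to a core, ask today whether they'll accept passing qPCR in place of their purity cutoff.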